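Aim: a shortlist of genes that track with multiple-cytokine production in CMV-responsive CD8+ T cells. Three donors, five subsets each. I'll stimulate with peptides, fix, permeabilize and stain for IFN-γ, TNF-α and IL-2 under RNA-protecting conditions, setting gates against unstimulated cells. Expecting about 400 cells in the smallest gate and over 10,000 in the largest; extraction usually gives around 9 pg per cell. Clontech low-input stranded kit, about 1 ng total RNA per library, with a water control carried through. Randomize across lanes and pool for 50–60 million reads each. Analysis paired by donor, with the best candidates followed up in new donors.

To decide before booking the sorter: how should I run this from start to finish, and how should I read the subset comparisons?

Your smallest gate could give less complex libraries, but 400 cells at 9 pg yield about 3.6 ng, comfortably above your 1 ng input. Equal input largely equalises complexity. Even a threefold shortfall would leave enough, and any remaining dropout should mainly affect rare transcripts.

RNA can also be left behind in crosslinks or fragmented during staining. Your RNA protection, a fixed-cell extraction and random priming address this, and the losses should be similar across subsets. Most recovered RNA will be ribosomal, so use the Pico version of the kit, which removes ribosomal cDNA.

I would book the sorter. Stimulate for about six hours with brefeldin A, stain for viability, then fix, stain and sort cold with RNase inhibitor. Digest with proteinase K, reverse crosslinks, treat with DNase and quantify. Prepare all 15 libraries from 1 ng with identical cycle numbers, alongside the water control, and sequence as planned. Check duplication and genes detected against sorted cell number, filter weakly expressed genes, and model donor plus subset.

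Read the differences as real associations with cytokine profile in stimulated cells, which may reflect differentiation state or activation strength without being causal. IFNG, TNF and IL2 should broadly follow your gates and serve as checks. Shortlist other genes that change consistently in all three donors for follow-up.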